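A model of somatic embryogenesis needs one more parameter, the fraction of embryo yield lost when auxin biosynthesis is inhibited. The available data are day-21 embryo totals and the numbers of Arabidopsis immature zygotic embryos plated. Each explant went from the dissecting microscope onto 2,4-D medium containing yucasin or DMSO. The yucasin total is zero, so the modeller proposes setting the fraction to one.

Consider how a total arises. If N explants are plated, a fraction s survives, and each survivor forms m embryos on average, the count is E = N × s × m.

With subscripts y for yucasin and c for control, the ratio of yields per plated explant is:

R = (s_y / s_c) × (m_y / m_c).

The model needs f = 1 − m_y / m_c, which equals 1 − R when survival is equal and above zero. But plating freshly dissected embryos onto yucasin can kill them all. Then s_y = 0, and R = 0 whatever living tissue would have done. Healthy controls establish only s_c, so these data cannot determine f.

No calculation repairs this, and the experiment must be repeated to keep s_y high. Culture all explants for one day without yucasin, then transfer them to yucasin or matched DMSO. Count survivors and embryos separately, and calculate f at a dose that leaves explants alive. The value applies to that dose and timing.

The lethality rests on one laboratory's report, so include a directly plated group if you want to verify it.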